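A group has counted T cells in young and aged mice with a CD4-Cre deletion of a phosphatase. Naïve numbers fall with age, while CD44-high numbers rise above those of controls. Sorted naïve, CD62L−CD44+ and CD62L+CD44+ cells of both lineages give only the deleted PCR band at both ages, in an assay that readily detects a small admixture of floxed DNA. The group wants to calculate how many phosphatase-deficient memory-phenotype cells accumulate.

Start from the genotype of the very cells being counted. If a subset contains N cells and a fraction f retains the gene, its mutant count is M = N(1 − f).

To see when f matters, let a fraction e initially escape Cre. Let each undeleted cell contribute u descendants to the subset on average, and each mutant contribute m. Then:

f = eu / [eu + (1 − e)m]

Although e is usually below 0.01, f approaches 1 when mutants dwindle and escapees expand enough. This can affect CD4 and CD8 cells, even in young mice with normal CD44-high frequencies. A large N would then reflect replacement of failing mutants and would not show that they became memory cells.

Here, every sorted subset at both ages contains only the deleted allele within the assay's sensitivity. Thus f is approximately zero, and M ≈ N.

Calculate as usual, multiplying total live cells by the subset's fraction of live cells, and report an accumulation of mutant memory-phenotype cells. Either altered differentiation or homeostatic expansion could explain it.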